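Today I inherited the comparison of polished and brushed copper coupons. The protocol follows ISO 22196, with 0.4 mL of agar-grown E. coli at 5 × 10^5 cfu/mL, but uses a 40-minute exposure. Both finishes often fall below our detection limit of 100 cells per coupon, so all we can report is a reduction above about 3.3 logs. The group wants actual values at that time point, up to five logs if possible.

What I lack is measuring range. Expected survivors are density × volume × 10^(−R), so at a log reduction R of 5, loading 5 × 10^8 cfu/mL would leave 2,000 cells. I can count that.

Would such a crowd soak up the copper and spoil the kill? A binding budget might say so, but it can underestimate killing by two logs or more. On metallic copper, R seems to change little between 10^5 and 10^9 cfu/mL, perhaps because the surface keeps supplying ions. I will proceed in this order.

1. I will lock down the pre-culture. A flask is the tempting way to get all those cells, but liquid growth makes them less susceptible. I will scrape extra plates and use 1/500 nutrient broth throughout.

2. I will hold inert coupons for the same 40 minutes and take R as log10(control count / copper count).

3. I will test the density assumption, since it rests on little evidence and findings vary among labs. Three independent cultures will each supply 5 × 10^6, 5 × 10^7 and 5 × 10^8 cfu/mL, run side by side on both finishes. Earlier results are no baseline when runs can differ by a log.

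4. I will fit R against log10 density and ask whether the slope's confidence interval excludes a shift large enough to affect our comparison. Blank coupons will be recorded as lower bounds.

5. If the kill still exceeds my range, I will propose a shorter exposure, chosen from a time course on fresh coupons prepared identically. Time is how I adjust R.

6. I will confirm that recovery in full-strength nutrient broth halts killing. A small inoculum should survive equally in saline, fresh broth and broth previously incubated with copper.

The write-up will declare the heavier inoculum as a departure from the standard.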